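Anyone benchmarking lung cells made from stem cells would expect to grow them exactly like the primary cells. I've just read why that backfires. The fibroblasts that sustain primary cells erode the derived cells' identity, and equal culture time lets these faster growers drift further. I take from it that a protocol fitted to one candidate can make another look worse than it need be.

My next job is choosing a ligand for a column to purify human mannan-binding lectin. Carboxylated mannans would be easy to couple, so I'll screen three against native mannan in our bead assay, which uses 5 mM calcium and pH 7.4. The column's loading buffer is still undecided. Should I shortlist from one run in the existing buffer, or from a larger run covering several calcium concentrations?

My screen would also judge modified candidates on the original's home ground, where poor suitability is indistinguishable from poor ability. Native mannan is my primary cell, the derivatives are the derived cells, and the calcium level is the borrowed culture regime. I could discard a usable ligand over a buffer I'm not even committed to.

I'll do the larger run. This lectin's binding to carboxylated mannan is understated at 5 mM calcium, however small the carboxylate concentration is by comparison. From 30 mM upward some signal returns, though not all, and nobody is sure why. Unlike the cultures, my candidates needn't be separated, since native mannan responds equally well at higher calcium.

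All four get dilution curves and blanks at 5, 30 and 100 mM, with calcium maintained in the washes and detection step. I'll shortlist at the lowest level where the derivatives stop gaining on native, then try that level for column loading.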